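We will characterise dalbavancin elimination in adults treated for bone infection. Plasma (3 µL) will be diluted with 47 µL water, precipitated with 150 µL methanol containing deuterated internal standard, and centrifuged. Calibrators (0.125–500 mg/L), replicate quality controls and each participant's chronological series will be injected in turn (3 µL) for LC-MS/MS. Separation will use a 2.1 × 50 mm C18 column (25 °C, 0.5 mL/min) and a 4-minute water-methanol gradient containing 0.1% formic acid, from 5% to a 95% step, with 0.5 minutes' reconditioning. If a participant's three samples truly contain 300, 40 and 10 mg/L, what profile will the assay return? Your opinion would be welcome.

Dalbavancin's lipophilic tail can make it linger in injectors and columns, and chronological injection puts each lower sample after a higher one. However, the successive drops are only 7.5-fold and fourfold. Carryover of 0.1% would add 0.3 mg/L to the second sample and about 0.04 mg/L to the third, both under 1%. Even a poor 1% carryover would give roughly 43 and 10.4 mg/L, within the usual 15% tolerance. It would matter for a sample near the quantification limit following a very high one, but 10 mg/L is eighty times the lowest calibrator. The assay should return approximately 300, 40 and 10 mg/L, faithfully showing the decline.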